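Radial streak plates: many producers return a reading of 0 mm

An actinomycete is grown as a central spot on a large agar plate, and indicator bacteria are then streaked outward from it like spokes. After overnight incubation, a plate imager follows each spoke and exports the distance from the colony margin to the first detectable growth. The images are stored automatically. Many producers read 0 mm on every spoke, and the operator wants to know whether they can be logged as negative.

Compare each spoke with a producer-free control along its entire length before logging any negative. The imager stops at the first growth it meets, but an indicator can grow against an active producer and be thinned or absent farther out. This paradoxical zone, or Eagle effect, reads 0 mm even when a long stretch is bare.

Start with the stored images. If they lack controls or show uneven inoculation, rerun the plates.

1. Swab the indicator evenly from a 0.5 McFarland suspension. A small loop runs out of cells and can imitate distant inhibition.
2. Make the spokes as long as possible, keep them about 2 cm apart at their closest, and mark both ends.
3. Lay identical spokes on producer-free agar of the same type and age. These must grow evenly throughout, and the variation among replicates sets how much thinning counts.
4. Divide each test spoke into normal, impaired and absent growth. Record each boundary as a distance from the colony margin.
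5. Calculate affected length as end distance minus start distance. Total complete and partial inhibition separately. A spoke that is bare from 18 to 33 mm would have 15 mm of complete inhibition.
6. Flag spokes that grow better near the center than farther out. Note whether the inner growth is confluent or made of separate colonies, which may be resistant variants.
7. Retain flagged producers and repeat with fresh inoculum, swabbing inward. True inhibition should return at a similar radius, while depletion follows the stroke. A dilution series of culture extract can help confirm an inhibitory compound.

Log a producer as inactive under these conditions only if its spokes match the controls throughout. The exported distance remains adequate for a single clearing that starts at the colony and gives way to normal growth.

The pattern is known from Streptomyces against Klebsiella pneumoniae on ISP7 agar, and its frequency elsewhere is unknown. It establishes neither mechanism nor potency.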